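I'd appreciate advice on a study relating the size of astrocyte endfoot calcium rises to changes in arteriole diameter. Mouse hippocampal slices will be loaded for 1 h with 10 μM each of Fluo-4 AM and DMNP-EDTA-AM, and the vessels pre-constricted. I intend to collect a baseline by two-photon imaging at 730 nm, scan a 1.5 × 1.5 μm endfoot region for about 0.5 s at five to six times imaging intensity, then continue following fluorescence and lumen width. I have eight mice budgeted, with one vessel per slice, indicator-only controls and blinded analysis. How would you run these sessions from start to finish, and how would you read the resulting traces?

Run the sessions as planned, and read the traces as dose and response. After loading, wash for about 30 minutes, pre-constrict to a stable diameter, and record a minute of baseline at low, fixed power. Uncage once, follow for several minutes, and vary the pulse across slices to span a range of calcium rises.

Discard the uncaging frames, subtract background, and plot percentage diameter change against peak endfoot ΔF/F₀, accounting for slices sharing a mouse. Expect calcium to rise first and the vessel to follow within seconds. Moderate rises usually dilate, while large ones can constrict. Indicator-only slices should show neither response.

Sharing 730 nm might seem to invite uncaging during imaging, but two-photon photolysis scales with intensity squared, making your pulse 25–36 times more effective. It also concentrates the scan on 2.25 μm², roughly a thousandth of a 50 μm square field. The local photolysis rate during imaging is therefore tens of thousands of times lower, and cellular pumps readily clear that trickle, leaving a valid baseline.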